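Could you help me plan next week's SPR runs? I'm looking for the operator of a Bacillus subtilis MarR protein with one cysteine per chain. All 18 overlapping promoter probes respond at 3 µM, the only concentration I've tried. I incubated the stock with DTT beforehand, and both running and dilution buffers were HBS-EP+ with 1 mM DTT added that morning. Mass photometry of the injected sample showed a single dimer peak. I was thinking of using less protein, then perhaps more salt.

Your plan is sensible. Binding across a whole promoter can come from oxidation when a cysteine-containing MarR protein is run without reductant, probably because disulfides link its dimers. However, you pre-reduced yours, kept fresh DTT in both buffers and saw only dimers. You can go straight to the usual adjustments, since 3 µM may simply be enough to populate nonspecific sites.

1. Keep your current buffer, continuing to add DTT on the day. Add an unrelated probe of similar length, and capture comparable amounts of each DNA.

2. Inspect the raw reference channel. A large response there points to binding to the surface, which needs attention before you rank probes.

3. Screen all probes at 10, 100 and 1,000 nM. Occupancy is C/(C + KD), where C is the protein concentration, so weak background sites should empty before the operator does. Keep the highest concentration, because an operator with a KD of several hundred nanomolar would barely register at 10 nM.

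4. Read each reference-subtracted response late in the injection. Calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, followed by %Rmax = 100 × response/Rmax. One dimer on every probe gives about 100%, and much higher values suggest that several are bound.

5. Look for probes that rise clearly above the unrelated control. Two adjacent positives suggest a site within their overlap.

6. If the contrast remains poor, raise NaCl from 150 mM to about 250 mM in both buffers to weaken electrostatic binding. Specific binding may weaken too. If necessary, try nonspecific competitor DNA in a separate run, so that you can tell which change helped.

7. Shorten the positive probes from each end until binding is lost, and align the required regions to define the operator.

8. Run a concentration series on the shortest probe that retains full binding to estimate its affinity.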